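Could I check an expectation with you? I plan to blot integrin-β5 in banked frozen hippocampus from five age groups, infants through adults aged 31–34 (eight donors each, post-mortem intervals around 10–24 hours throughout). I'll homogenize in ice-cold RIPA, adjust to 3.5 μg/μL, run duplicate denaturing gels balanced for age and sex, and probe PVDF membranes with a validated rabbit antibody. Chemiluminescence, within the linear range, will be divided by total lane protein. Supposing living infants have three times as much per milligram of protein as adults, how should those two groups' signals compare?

Within the linear range, band intensity tracks the amount of intact integrin-β5 loaded, and dividing by total lane protein gives you relative abundance per milligram. That is the same basis as your supposed threefold difference, and balancing the gels keeps transfer and exposure differences from lining up with age.

Could poorer preservation in the older donors exaggerate the gap? The adult tissue would have to lose a substantially larger fraction of its integrin, about half relative to the infants to turn threefold into sixfold. But your post-mortem intervals span the same 10–24 hours throughout, everything is frozen and extracted cold, and people in their early thirties hardly have aged, degenerating brains. Whatever is lost after death should be a similar fraction in both groups, adding some scatter but largely cancelling in the ratio.

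So I'd expect the infants' normalized signal to average about three times the adults'. Average the duplicate gels for each person and compare the eight donor values per group, allowing for ordinary variation around that ratio.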